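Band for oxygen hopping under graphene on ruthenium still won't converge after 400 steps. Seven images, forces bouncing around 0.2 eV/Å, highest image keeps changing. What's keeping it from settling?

Most likely, soft graphene motion is interfering with the hop: the sheet flexes or slides differently in each image, and the optimizer overshoots. Try these in order:

- Restart from the best band with climbing off, since a changing highest image disrupts it. Use FIRE with a maximum step of 0.05 to 0.1 Å, and restore climbing below 0.1 eV/Å.
- View the images. If graphene buckles or shifts abruptly, relax both endpoints from the same sheet geometry and reinterpolate. If oxygen has decoupled the sheet and it keeps sliding, fix its x and y throughout, endpoints included, leaving z free. Pinning can change the barrier, so compare with a fully relaxed dimer result.
- Look for an energy dip. An hcp-to-hcp hop passes through an fcc hollow, so split the band there.
- If forces remain erratic, tighten electronic convergence to 10⁻⁶ eV and check that every image reaches it.

If another 100 steps don't help, run a dimer search from the highest image.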